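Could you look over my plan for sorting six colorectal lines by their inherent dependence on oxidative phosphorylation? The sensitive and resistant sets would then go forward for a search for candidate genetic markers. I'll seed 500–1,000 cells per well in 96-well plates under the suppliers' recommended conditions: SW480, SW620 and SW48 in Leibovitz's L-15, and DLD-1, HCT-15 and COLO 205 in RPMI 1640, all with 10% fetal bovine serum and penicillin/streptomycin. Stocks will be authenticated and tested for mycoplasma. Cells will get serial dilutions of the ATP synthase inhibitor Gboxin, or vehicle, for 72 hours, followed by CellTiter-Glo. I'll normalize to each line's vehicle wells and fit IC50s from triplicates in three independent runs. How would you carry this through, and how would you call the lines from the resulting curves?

A cell survives ATP synthase inhibition largely by increasing glycolysis, so the sugar you supply matters. RPMI 1640 contains about 11 mM glucose. L-15 has galactose and pyruvate instead, and 10% serum adds only roughly 0.5 mM glucose. Galactose feeds glycolysis too slowly to replace respiratory ATP, which is why it is used deliberately to sensitize cells to mitochondrial inhibitors. The shift can be tenfold or more, enough to swamp the inherent differences you want.

Normalizing to vehicle won't remove this, because untreated cells can still respire. As planned, SW480, SW620 and SW48 will probably look sensitive and the three RPMI lines relatively resistant, and your marker search would follow the medium. SW480 and SW620 also come from one patient, so their shared variants could look like recurrent markers.

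I'd adapt all six to the same RPMI and serum lot under 5% CO2 for a few passages, confirm that vehicle wells grow exponentially throughout the assay, and then run the Gboxin series. Add a parallel arm in glucose-free RPMI with galactose, using dialyzed serum in both arms, to show how far each line shifts when forced to respire. Include a day-zero reading to correct for growth rate, and check key doses by cell count, since Gboxin can lower ATP per cell.

Call lines sensitive only if they remain so in the common glucose medium, judging both growth-corrected potency and maximal effect, and count SW480 and SW620 as one genetic background. I wouldn't assign inherent dependence from the mixed-media curves.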